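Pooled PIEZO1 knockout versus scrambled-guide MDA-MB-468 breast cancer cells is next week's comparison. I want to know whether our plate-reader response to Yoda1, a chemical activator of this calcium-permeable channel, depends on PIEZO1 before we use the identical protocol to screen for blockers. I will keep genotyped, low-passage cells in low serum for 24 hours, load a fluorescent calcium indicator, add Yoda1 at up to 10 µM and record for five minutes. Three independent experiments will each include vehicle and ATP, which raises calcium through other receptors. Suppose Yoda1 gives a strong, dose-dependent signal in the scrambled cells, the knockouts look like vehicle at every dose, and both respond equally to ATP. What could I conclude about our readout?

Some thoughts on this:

Losing the whole response in the knockouts would point strongly to PIEZO1, provided nothing else in the protocol could produce that pattern. Yoda1 is hydrophobic and poorly soluble, so near the top dose it might scatter light, disturb membranes or act on another target. Those effects would also occur in cells lacking PIEZO1, however, and our knockouts look like vehicle at every dose. The solvent and the shear from liquid addition, which could itself open a mechanosensitive channel, are present in the vehicle wells too and cannot explain a response that climbs with dose above them.

Could editing have left the knockouts unable to report calcium? Poor health, weak dye loading or depleted stores should reduce the ATP response, yet it is equal in both populations. A saturating ATP signal might hide a modest difference, but hardly one large enough to erase a strong Yoda1 response. Likewise, the indicator buffers calcium and low serum can alter channel expression, but both populations get the same treatment, and the screen will use those very conditions.

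The guide might also cut somewhere unintended. For that to mislead us, it would have to disable another gene in most of the pool, and that gene would have to be essential for responding to a known PIEZO1 activator while being dispensable for ATP signalling. That is a remote coincidence in genotyped cells. Pooling also makes a clonal quirk unlikely, and any unedited cells would leave a residual response, shrinking the difference we see.

Finally, five minutes is long enough for the initial calcium entry to recruit stores or other channels. Some of the fluorescence may therefore reflect amplification, but amplification triggered by PIEZO1 still depends on PIEZO1, which is the question we are asking.

With that result across three independent experiments, we could conclude with high confidence that our Yoda1 readout is PIEZO1-dependent in these cells at up to 10 µM. The blocker screen can proceed on the identical protocol.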